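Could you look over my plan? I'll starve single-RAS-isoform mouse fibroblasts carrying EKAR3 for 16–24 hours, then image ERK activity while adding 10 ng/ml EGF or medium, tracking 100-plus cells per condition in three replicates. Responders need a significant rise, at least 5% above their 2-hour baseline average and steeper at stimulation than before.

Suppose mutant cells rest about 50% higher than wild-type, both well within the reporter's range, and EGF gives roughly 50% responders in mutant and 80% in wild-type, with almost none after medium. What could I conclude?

The main question is whether the scoring rule penalises a high baseline. With wild-type resting activity set at 100 units and mutant at 150, the required rises are 5 and 7.5 units. For that difference alone to turn 80% into 50%, three-eighths of the would-be responders would need rises within that narrow window. EGF at 10 ng/ml is a strong stimulus, and responding starved fibroblasts should rise by roughly tens to a hundred or more units on this scale, well above either cutoff. The rise also takes only minutes, making it much steeper than baseline drift. Even somewhat noisier mutant traces should therefore lose only a few borderline cells, rather than 30 percentage points. Near-zero responses to medium show that spontaneous pulses and the addition itself contribute little.

Saturation or exhaustion could also hide responses. However, both baselines lie well within the reporter's range, leaving room to register a rise of 5%. EGF is about 1.6 nM, so an assumed 200 μl well holds roughly 2 × 10¹¹ molecules, against roughly 10⁹ receptors on ten thousand cells. Ligand will not run out during the response. Any limit within the pathway itself, such as already active RAS or ERK feedback on SOS and RAF, would be part of the biology being measured.

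The plan is sound, and the supported conclusion is that these mutant cells have higher resting ERK activity and are less likely to mount a distinct response to this EGF dose, at about 0.6 times the wild-type frequency. About half still respond, so the mutation does not uncouple ERK from the receptor. The percentages alone do not establish the mechanism or show that peak ERK activity is lower. Plotting each cell's absolute rise and peak against its baseline, using the same traces, would show how the remaining responses compare.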